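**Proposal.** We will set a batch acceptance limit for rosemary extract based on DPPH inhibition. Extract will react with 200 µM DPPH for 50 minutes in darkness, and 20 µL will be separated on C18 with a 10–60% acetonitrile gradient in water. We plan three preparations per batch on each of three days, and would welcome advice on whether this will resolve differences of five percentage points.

**Review.** The replication depends on an earlier assumption, that the instrument only sorts the reactive molecules it receives. When a measuring step also converts them, the starting form is undercounted and its products are credited to the sample, however often one repeats it. A loose parallel is PCR across two splice variants, where long and short strands join into hybrids. The extra bands look like new transcripts, and repetition simply makes them again.

In your method, the aqueous gradient converts radical to DPPH-H, just as rosemary does. With a slightly more aqueous start, even 1 mM may leave no peak, and your control peak at 200 µM will probably be tiny or absent. Inhibition would be inflated or incalculable, and weak batches could pass.

Please add a pilot before fixing the number of replicates. Inject DPPH alone in 0.5 mM increments up to 3 mM, keeping the proposed gradient and volume. Plot the radical/DPPH-H area ratio, using 517 and 330 nm respectively, and select a concentration on the plateau after ruling out detector saturation. Budget for 2.5 mM, with proportionally more extract. Then estimate day-to-day variation at that concentration, and calculate the replication from it.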